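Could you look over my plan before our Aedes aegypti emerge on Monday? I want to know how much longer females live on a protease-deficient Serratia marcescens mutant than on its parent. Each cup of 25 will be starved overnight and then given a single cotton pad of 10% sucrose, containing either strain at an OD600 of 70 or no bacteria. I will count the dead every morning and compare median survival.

A single pad is the customary way to ensure feeding, but deaths then reflect lack of clean water as well as infection. Your controls escape this, since plain sucrose doubles as water. Give every cup a separate sterile water feeder throughout, and run matched cups without it for all three groups. Water may add a few days with the parent but over a week with a weakened mutant, so withholding it can hide much of your difference. Those sizes rest on limited evidence, so subtract each group's no-water median from its with-water median, and report both conditions.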